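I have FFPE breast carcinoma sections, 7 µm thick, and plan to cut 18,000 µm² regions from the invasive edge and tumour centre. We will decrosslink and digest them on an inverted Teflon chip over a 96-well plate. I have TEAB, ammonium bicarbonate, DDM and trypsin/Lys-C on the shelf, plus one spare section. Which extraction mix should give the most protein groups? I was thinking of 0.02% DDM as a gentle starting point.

Use 25 mM TEAB in water, 13 µL per region, and leave the DDM on the shelf. A small dose sounds like a safe compromise, but it mainly guards against adsorption, which is probably minimal in a drop hanging from Teflon. Even 0.02% tends to shorten the protein list, despite slightly raising the membrane and extracellular share, and higher doses cost more. Choosing TEAB over ammonium bicarbonate should gain you roughly a tenth more proteins.

Chill the plate before inverting the chip. Decrosslink for 40 minutes on an open 90 °C block, allow five minutes of cooling, and add 2.5 µL of enzyme at 10 ng/µL. After an hour suspended at 37 °C, stop with 1 µL of 10% formic acid. Spin into conditioned C18 tips for one minute at 800 × g, and turn off fixed cysteine alkylation when searching.

Not every laboratory sees this detergent penalty, so measure it on your spare section. Prepare at least five matched regions with DDM and five without, include blanks, and search the sets independently.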